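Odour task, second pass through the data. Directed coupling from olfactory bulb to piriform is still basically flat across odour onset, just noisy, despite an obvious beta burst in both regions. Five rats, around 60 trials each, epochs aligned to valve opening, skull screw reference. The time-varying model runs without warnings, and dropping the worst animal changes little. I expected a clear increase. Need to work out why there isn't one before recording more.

My best bet is alignment. Beta follows inhalation, so valve-locked trials smear any brief coupling change. I'll realign to the first inhalation after odour arrival, or to bulb beta onset if there's no respiration trace. Scattered burst times in single-trial plots would support this.

Next is the skull screw, since shared signal can mask direction. Near-zero phase lag with little imaginary coherence would point there, and I'd switch to local bipolar derivations.

The model could also be adapting too slowly, or overfitting. If it's a Kalman filter fitted jointly across trials at 1 to 2 kHz, noisy estimates could hide the drive despite a good fit. I'll try 250 Hz with about ten lags, compare with averaging connectivity from single-trial fits (steadier, but lagging), and check that each recovers a simulated burst from 60 trials.

As a fallback, I'll compare coherence and Granger in fixed 400 ms baseline and burst windows, in both directions. If only coherence rises, shared drive becomes plausible, and more rats probably won't help.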